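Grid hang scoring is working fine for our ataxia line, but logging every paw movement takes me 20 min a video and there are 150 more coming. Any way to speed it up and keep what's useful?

Stop logging every movement and score only the events that carry the phenotype. I'd keep latency to fall, hindpaw slips or missed grasps, and time spent still (pauses of about a second or more), since ataxic mice tend to hold on and pause, leaving few chances to slip. Tally hanging by the forepaws alone separately from slips, because in mice that aren't weak it can signal better coordination. Check that direction against beam scores if you have them. Normal steps are probably taking most of your time.

Check the shortcut against the videos you've already scored. Recalculate the results using only those measures, then only the first 30 seconds of each trial. If the mice rank much the same and the genotype difference holds, use that window throughout, reporting each measure per second observed so that early fallers don't look better. If slips or pauses mostly appear as the mice tire, keep the whole trial.

Score in BORIS, which is free, with one key per event, and slow the playback only for ambiguous moments. Aim for three to five minutes a video, which would cut 50 hours to around ten. Keep the filenames coded, and rescore ten old videos this way first to confirm that live keying catches the same events.

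If you need slips per step, count steps in just a fixed short stretch of movement. DeepLabCut is worth considering if this assay will run for years, but for 150 videos, training and validating it could easily use up the time it saves.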